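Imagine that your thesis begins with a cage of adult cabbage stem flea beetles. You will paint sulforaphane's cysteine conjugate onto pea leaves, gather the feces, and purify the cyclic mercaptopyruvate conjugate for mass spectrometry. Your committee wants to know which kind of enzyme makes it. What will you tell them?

Your spectrum comes from a beetle followed by a purification, and both do chemistry. The feces also yield a 4-amino analogue, which keeps the cysteine nitrogen and partly becomes your hydroxy compound during cleanup. Nobody knows how much converts. So missing nitrogen cannot prove transamination. Examine crude extract by LC-MS, beside a precursor-free control, for a peak 0.984 Da lighter. If it is there, feed [¹³C₃,¹⁵N]cysteine conjugate: amino gains four daltons, hydroxy three. Tell your committee that you will assay both transamination and amino-group oxidation before naming an enzyme.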